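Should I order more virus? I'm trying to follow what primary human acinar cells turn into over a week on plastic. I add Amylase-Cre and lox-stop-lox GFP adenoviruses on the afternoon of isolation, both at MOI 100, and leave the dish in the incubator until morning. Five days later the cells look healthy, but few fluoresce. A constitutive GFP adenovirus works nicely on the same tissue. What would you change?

**Best answer:** Change the temperature first. Your control suggests that adenovirus gets in, but in the incubator your cells are shutting down the amylase promoter just when you need Cre. In the fridge they stay acinar and can still be transduced.

Keep your dose and leave cells and viruses together overnight at 4°C in serum-free medium. Don't cut this to a few hours. Next morning, wash, add medium with 5% serum and move to 37°C. They will look dark initially, but after five warm days you can hope for a quarter or so to glow.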